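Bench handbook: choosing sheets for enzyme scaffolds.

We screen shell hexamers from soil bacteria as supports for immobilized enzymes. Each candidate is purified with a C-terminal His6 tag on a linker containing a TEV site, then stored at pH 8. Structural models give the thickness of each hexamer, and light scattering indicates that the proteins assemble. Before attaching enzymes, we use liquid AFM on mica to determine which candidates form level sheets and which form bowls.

The customary preparation is to cleave the tag and, if adsorption fails, add magnesium and extra protein. This can make a bowl-forming candidate look level, probably because direct adhesion pulls it against the mica.

1. Skip the TEV digestion. This matters most, because the cationic tag and its linker can anchor the sheet while leaving room to bend. Locate the tagged face in the model, as it will probably point down.

2. Exchange into phosphate or MES at pH 6.5 without divalent cations. Histidines carry little charge at the storage pH, and mild acidity helps them bind negative mica.

3. Deposit about 50–100 ng on freshly cleaved mica. Adjust in small increments, because coverage can rise abruptly and you need bare mica as a height reference. If nothing binds, lower the pH by half a unit or add a little protein before trying magnesium.

4. Rescan for up to about an hour to follow assembly. Omit glutaraldehyde, which can disrupt sheets, and keep scans separate, because patches remodel.

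5. Subtract the model thickness from the layer height. About a nanometer of excess supports tethering, whereas almost none suggests direct contact.

6. Take cross-sections through isolated patches and calculate slope as arctan(rim rise / horizontal distance). Isolation argues against crowding, and relief well below one hexamer thickness argues against stacking.

7. Retest curved candidates with another linker or a short lysine tag, and check whether a relative with the same tag stays flat. These controls test whether the tag itself creates the shape.

Record each result as a shape on mica, and expect some tethered candidates to remain flat. Support for this procedure comes from one protein family, and the effects of tag removal, magnesium and loading have not been separated. Vary them individually if a scaffold choice depends on the cause.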